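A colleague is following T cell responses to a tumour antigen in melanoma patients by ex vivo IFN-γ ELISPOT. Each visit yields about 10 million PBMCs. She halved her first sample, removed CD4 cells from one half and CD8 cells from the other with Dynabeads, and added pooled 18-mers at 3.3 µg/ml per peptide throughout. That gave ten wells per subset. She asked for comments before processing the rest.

She could have twenty wells per subset. Separate the whole sample once with anti-CD8 beads, and plate the captured cells, beads attached, at 3.3 µg/ml per peptide. Without added presenting cells, they give about as many spots as CD4-depleted PBMCs. Use the unbound cells for CD4 wells at 0.33 µg/ml. Her present dose could cost roughly two thirds of the CD4 spots, as could capturing CD4 cells on beads. Those estimates are tentative, so she should titrate both fractions and check bound CD8 cells against her current preparation in known responders.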